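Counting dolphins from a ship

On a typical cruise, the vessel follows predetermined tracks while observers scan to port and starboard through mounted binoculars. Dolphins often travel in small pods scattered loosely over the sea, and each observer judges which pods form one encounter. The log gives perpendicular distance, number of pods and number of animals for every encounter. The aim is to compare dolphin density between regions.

Most analysts would first fit a detection curve to encounter distances. However, observers may split nearby gatherings and merge distant ones, so the curve can correct for animals already counted, even with a group-size covariate.

Begin instead by plotting total pods and total animals in equal-width distance bands, because regrouping preserves both. Where these remain level, use a strip transect: relative density is the animals within half-width w divided by 2wL, where L is track length searched. If the totals also decline, reduce w or model the detection of individual pods.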